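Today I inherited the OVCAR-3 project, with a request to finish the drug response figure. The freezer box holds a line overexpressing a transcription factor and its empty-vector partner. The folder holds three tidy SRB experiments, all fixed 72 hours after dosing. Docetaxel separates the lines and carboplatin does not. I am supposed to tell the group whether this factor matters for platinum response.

What did those plates actually measure? They measured attached protein on day three. If carboplatin leaves cells arrested for days before they die, I could be looking at dying controls and surviving overexpressers with the same signal. I was tempted to treat docetaxel as my positive control, but it kills on its own schedule. The tidy repeats don't help either, because all three stopped equally early.

So I need 120-hour exposures beside fresh 72-hour ones, three times over. I'll try 3,000 cells per well, verify that untreated wells keep growing, fix a plate at dosing and add lower doses. Each line gets normalized to its own untreated wells, and I'll divide the overexpresser's IC50 by the vector's at each time.

If that ratio climbs, I'll check for unequal growth and then try colony formation after washout. It may stay flat, since the evidence for masking is slim. For now, my slide will say that we detected no carboplatin difference at 72 hours and have not tested longer.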